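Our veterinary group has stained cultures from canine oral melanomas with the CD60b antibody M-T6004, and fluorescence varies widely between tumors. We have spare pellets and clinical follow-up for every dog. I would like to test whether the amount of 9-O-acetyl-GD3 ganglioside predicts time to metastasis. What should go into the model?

Use ganglioside measured by lipid mass spectrometry, with no alkaline step, and enter fluorescence separately as antibody reactivity. Your clone also binds numerous proteins in human pre-B leukemia, among them sialylated nucleolin at about 100 kDa and a species at about 75 kDa. Whether canine melanoma behaves similarly is uncertain, so run a Western blot of bright and dim cultures with M-T6004. Protein-linked 9-O-acetyl sialic acid can reach the membrane intact. If bands appear, immunoprecipitate candidates and reprobe them. Staining alone cannot tie metastasis to the lipid.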